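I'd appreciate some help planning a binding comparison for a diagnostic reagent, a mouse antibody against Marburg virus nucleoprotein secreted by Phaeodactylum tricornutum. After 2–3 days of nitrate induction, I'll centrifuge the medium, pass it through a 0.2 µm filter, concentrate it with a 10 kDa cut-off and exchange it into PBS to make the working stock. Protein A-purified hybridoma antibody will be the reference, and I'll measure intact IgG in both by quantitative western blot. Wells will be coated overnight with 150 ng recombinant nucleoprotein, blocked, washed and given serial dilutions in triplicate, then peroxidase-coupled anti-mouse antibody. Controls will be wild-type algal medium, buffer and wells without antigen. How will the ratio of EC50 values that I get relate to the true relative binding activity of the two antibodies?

The two preparations differ in purity, since the 10 kDa membrane retains algal proteins and polysaccharides along with the antibody. To shift the EC50, these would have to mask the antigen or sequester or degrade a substantial fraction of the IgG. That is unlikely: Phaeodactylum secretes relatively little protein, buffer exchange removes salts and small molecules, and the stock is diluted before meeting wells that are already coated and blocked. Unbound material is then washed away before detection. Wild-type medium alone tests only background, but spiking the reference into identically concentrated medium would confirm the absence of inhibition.

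Antigen-binding fragments or partial assemblies could also contribute signal without being counted as intact IgG. A twofold error would require them to contribute about as much as the intact antibody. Secretion favours assembled molecules, and a non-reducing blot would expose such abundant fragments.

The EC50 ratio should therefore reasonably reflect relative binding activity per unit of intact IgG, within the accuracy of the western blot, roughly tens of percent. The relationship is inverse: an algal EC50 twice that of the reference means about half the activity. Provided the curves are parallel with similar plateaus, this is a fair measure of functional potency, combining avidity and active fraction rather than giving an intrinsic affinity.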